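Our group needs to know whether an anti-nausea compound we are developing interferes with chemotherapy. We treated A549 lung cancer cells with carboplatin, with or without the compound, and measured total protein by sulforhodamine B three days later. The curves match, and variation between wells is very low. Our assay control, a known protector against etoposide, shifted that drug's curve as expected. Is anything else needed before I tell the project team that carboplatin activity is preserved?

Add a 120-hour carboplatin exposure before you give that assurance. Matching curves at three days can conceal a large loss of sensitivity, probably because cells that are going to die still contain stainable protein. Protected and unprotected wells would then look alike. Your etoposide control shows only that three days is enough for etoposide, and low variation cannot reveal an error common to every well.

Set up 72-hour and 120-hour plates together on three separate occasions. Try 2,500 to 5,000 cells per well, making sure that carboplatin-free wells keep growing, and fix a baseline plate at dosing. Extend the dilution series downward to capture the later IC50.

Normalize the combination to compound alone and carboplatin alone to vehicle. For each duration, divide the IC50 with compound by the IC50 without it. Should a late shift appear, use the baseline to check for altered growth, then confirm with PARP and caspase-3 cleavage.

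Support for this effect is sparse, and your compound may well be inert here. Until you know, tell the team only that no interference was detected at 72 hours.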